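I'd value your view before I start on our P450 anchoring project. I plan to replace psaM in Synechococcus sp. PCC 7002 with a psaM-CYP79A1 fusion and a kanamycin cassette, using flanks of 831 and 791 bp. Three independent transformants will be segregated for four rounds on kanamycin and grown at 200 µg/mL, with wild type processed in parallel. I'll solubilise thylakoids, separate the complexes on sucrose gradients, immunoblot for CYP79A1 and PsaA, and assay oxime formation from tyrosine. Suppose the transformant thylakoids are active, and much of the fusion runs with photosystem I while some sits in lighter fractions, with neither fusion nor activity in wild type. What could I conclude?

This strain carries several chromosome copies, so resistance alone doesn't prove that native psaM is gone. Could leftover PsaM mislead you? Four selective rounds make a large remainder unlikely, and competition would push the fusion off photosystem I, so it couldn't create the co-migration you see. At most it would contribute to the lighter material.

With three transformants agreeing and wild type negative, you can conclude that the fusion is expressed, reaches the thylakoids and makes oxime from tyrosine, and that much of it co-migrates with photosystem I, as expected for anchoring through PsaM. The lighter pool could be unassembled fusion or protein released by detergent. Your anchoring strategy would be working.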